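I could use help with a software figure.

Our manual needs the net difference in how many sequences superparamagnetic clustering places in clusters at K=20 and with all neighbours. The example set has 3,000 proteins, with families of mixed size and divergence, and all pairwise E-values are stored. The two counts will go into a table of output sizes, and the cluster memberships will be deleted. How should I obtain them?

The cost of aligning everything twice is no obstacle, because you can reuse the stored E-values.

You will be widening the allowed connections for all items at once, which can disturb groups that were already sound, probably by softening the divisions between them. With proteins, most extra errors at large K can arise among those clustered before, while the newcomers are mostly correct. That matters to anyone who uses the assignments or tries to explain their errors.

It may well happen in your run, but a misplaced protein still counts as one clustered protein, and any that drop out belong in a net figure. Simply cluster the full set once at each setting, with the same cutoff, temperature scan and minimum cluster size. Count the clustered sequences and subtract.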